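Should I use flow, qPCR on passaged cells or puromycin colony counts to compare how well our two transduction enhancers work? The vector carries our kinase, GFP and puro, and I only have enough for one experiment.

Use flow for GFP. It directly gives the fraction of cells transduced, and a viability dye and counting beads reveal enhancer toxicity in the same run. Puromycin colonies also depend on plating efficiency and any growth effect of your kinase, while qPCR averages copies across the population and requires passaging, during which the kinase could skew the culture.

Split one batch of cells among no enhancer, enhancer A and enhancer B, using a single thaw of vector and each enhancer's recommended concentration. Run triplicates in a 96-well plate with about 20,000 to 50,000 cells per well, fewer if adherent. Use two or three vector doses about threefold apart, aiming for 5 to 30% positive, because saturation hides differences. If the titer is uncertain, use wider steps. Include untransduced and enhancer-only wells, which cost no vector.

Read at 72 to 96 hours without puromycin, as earlier readings can pick up carried-over GFP protein. Choose the enhancer that yields the most live GFP-positive cells, checking percentage and viability alongside.

Keep some cells from each well growing unselected and freeze pellets at day 10 to 14. If GFP proves too dim or the result is close, qPCR on those gives you a second readout without using more vector.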